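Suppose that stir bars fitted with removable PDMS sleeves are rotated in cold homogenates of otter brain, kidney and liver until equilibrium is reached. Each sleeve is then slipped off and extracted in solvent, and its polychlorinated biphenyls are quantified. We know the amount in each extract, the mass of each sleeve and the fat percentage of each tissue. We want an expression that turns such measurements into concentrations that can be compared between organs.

A sleeve of initial mass m, at polymer concentration C, holds an amount mC in the silicone itself. It also absorbs a little lipid. Taking weight gain as a proxy for that lipid, define

f = (final mass − m) / m.

The lipid has mass fm. At equilibrium its analyte concentration is KC, where K is the lipid/PDMS partition coefficient. Solvent recovers analyte from both phases, so the blank-corrected amount is

A = mC + fmKC.

Rearranging gives

C = A / [m(1 + Kf)].

The obvious estimate, A/m, is therefore too high by the fraction Kf. With K = 23, gains of 0.3%, 0.6% and 1.2% produce excesses of about 7%, 14% and 28%.

The factor would cancel between organs if f were constant, but f can differ twofold or more. Nor can it be calculated from fat percentage, since brain tends to give about half the gain of the leaner kidney. Thus f must be measured for every sleeve.

1. Clean the sleeves in solvent, dry them and weigh them on a microbalance.
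2. Expose them at 4 °C to enough homogenate that they remove less than 5% of the analyte. Include replicates, procedural blanks and two wall thicknesses. Lean tissue may need a week or more.
3. Wipe each sleeve, rinse it briefly with water, dry it and reweigh it before extraction.
4. Calculate C from its own f, using a compound-specific K or, failing that, 23. Multiply by K for the lipid-based concentration.
5. Judge weighing noise from the blanks and replicates, particularly for brain. Accept equilibrium when both thicknesses give the same C.
6. Compare organs within each otter, before and after correction. A typical kidney-to-brain ratio shifts by only about 7%, which matters chiefly for close comparisons.

The brain and kidney pattern rests on little evidence, and individuals may reverse it. Your own weighings will show whether it holds in otters.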